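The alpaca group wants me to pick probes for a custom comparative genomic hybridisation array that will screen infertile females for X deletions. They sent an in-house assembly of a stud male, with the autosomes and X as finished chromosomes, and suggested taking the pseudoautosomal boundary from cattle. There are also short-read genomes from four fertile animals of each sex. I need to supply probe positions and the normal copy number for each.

Can I simply enter two copies for every X probe in a female? Only if everything called X really is X. This stud's Y isn't listed, yet megabases of it could be stitched into other chromosomes. Probes there would give only background in healthy females, which against male control DNA would look like a large deletion. A cattle boundary would give me no warning.

The fertile animals' reads let me check before we print anything. After dividing each genome's coverage by its autosomal level, I'll trace the female-to-male ratio through successive windows, including those empty in females. I'll scan the autosomes too, because my normalisation probes go there.

Stretches around two get X-specific probes, and stretches around one are treated as two-copy in both sexes. Where females reach less than about three tenths of the male signal, I'll mark probable Y, leave it out of deletion calling, and look for a PCR band in males alone.

Reads from repeats or related X sequence can make true Y escape that rule. Ambiguous stretches therefore get PCR as well before they earn a probe.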